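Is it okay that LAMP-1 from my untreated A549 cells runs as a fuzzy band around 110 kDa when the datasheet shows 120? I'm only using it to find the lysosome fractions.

Yes, that's normal. LAMP-1 is a roughly 40 kDa polypeptide carrying a large, variable load of glycans, so it runs as a fuzzy band at about 90 to 120 kDa, depending on the cell type, gel and ladder.

To find your lysosomes, load an equal volume of each fraction and follow the peak of the whole band. LAMP-1 also marks late endosomes, so if that distinction matters, check that mature cathepsin D peaks in the same fractions.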